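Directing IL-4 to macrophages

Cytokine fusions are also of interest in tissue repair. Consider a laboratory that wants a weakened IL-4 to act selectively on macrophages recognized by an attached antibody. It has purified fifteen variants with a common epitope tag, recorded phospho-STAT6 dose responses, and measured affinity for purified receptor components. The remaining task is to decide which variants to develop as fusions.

The usual first move is to choose the variants with the largest potency losses and trust the antibody to restore them. However, a cytokine can be weak because it fails to attach to cells, or because it attaches normally and then fails to recruit a second chain. An antibody is expected to compensate mainly for the first defect. Affinity for a purified component does not establish what happens on a cell.

Titrate the unfused variants and wild type on cells with complete IL-4 receptors, initially from 10 pM to 1 µM. Detect the tag by flow cytometry, correct for receptor-negative background, and confirm on macrophages. Give priority to variants whose cell binding is largely gone but which still activate STAT6 at high concentrations.

Next, construct matched targeted and irrelevant-antibody fusions. The control EC50 divided by the targeted EC50 gives the rescue, which should disappear without antigen and diminish with free competing antibody. This test is essential because the selection rule comes from limited work on IL-12, and IL-4 may behave differently.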